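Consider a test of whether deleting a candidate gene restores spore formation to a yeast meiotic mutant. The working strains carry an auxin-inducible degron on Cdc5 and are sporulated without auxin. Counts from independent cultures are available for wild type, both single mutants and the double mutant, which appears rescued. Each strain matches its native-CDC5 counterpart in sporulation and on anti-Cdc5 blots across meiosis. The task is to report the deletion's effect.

Begin by deciding whether the background can be taken at face value. A degron complicates suppression analysis when it lowers its protein without induction. The loss may be tolerated in wild type yet alter a mutant, so neither a healthy parent nor a shared tag is sufficient reassurance. The evidence required is agreement with untagged controls in both protein abundance and the relevant mutant phenotypes. Here both agree, including in the double mutant, and the genetics can be read normally.

Calculate the sporulated fraction for every culture and average by genotype. The effect of the deletion is the double-mutant mean minus the original mutant's mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), where each s is the standard deviation among cultures of one genotype and each n is the number of those cultures. Cells from a single flask do not count as independent replicates.

Report the difference in percentage points with a confidence interval, together with the wild-type and deletion-only values. A clear increase is properly attributed to the deletion.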